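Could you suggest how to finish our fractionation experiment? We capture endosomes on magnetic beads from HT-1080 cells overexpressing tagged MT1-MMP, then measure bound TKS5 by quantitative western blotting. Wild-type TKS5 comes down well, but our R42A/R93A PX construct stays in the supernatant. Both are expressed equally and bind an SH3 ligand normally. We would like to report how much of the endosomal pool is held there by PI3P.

Make R42A and R93A separately, and test both for MT1-MMP association before assigning any of that pool to PI3P. Your construct removes two functions. R42A abolishes detectable phosphoinositide binding but largely preserves MT1-MMP association and recruitment. R93A keeps most lipid binding but loses the other two. The double mutant therefore exaggerates the lipid contribution, on beads just as under a microscope. Your SH3 control cannot reveal this because it tests another domain.

1. Confirm the separation in your hands. Run lipid strips and MT1-MMP co-immunoprecipitations for each single mutant, as both full-length protein and isolated PX domain. Keeping one activity also argues against gross misfolding.
2. Repeat the capture with wild type and all three mutants. Normalise bound TKS5 to endosome recovery, and match both TKS5 and MT1-MMP expression, since extra partner can drive recruitment. Expect a small drop with R42A and a near-complete loss with R93A. Cross-check by measuring fluorescence within segmented endosomes in intact cells.
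3. Deplete endosomal PI3P with 6 µM SAR405, a VPS34 inhibitor, for 15 minutes before capturing wild-type protein. Image a parallel dish during treatment. TKS5 at invadopodia relies on another lipid and should stay put.
4. Compare full-length MT1-MMP with a version lacking its cytosolic tail, capturing both through an independent endosomal marker. Use MT1-MMP knockout cells, because endogenous protein can disguise a complete tail requirement.

Report that both inputs contribute if the mutants, inhibitor and tail deletion agree. Your present blot shows only that recruitment needs an intact PX domain.

The evidence for these assignments comes mainly from cancer cells overexpressing MT1-MMP, so check endogenous levels, where lipid could matter more. Strips can also miss residual bilayer binding, which liposomes would help you detect. Describe the MT1-MMP link as an association, since it may be indirect.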